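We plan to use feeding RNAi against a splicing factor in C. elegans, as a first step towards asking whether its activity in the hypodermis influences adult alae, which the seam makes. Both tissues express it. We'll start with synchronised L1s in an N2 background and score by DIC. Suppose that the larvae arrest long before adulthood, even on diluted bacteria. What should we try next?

You would then need to confine a treatment in an organism known for distributing it. That reputation can mislead. How far an effect reaches from one source needn't predict its reach from another, so a body-wide response doesn't rule out a local one.

Feeding supplies the trigger through the gut, whereas a transgene could make it within the hypodermis. If you expected both to reach the seam equally, you might predict severe seam depletion where little occurs, and reject the experiment that could answer your question.

Try an intron-spaced hairpin, still in N2. Expressed from dpy-7syn1, this kind of construct can remove most hypodermal GFP while the seam marker stays as bright as ever to the eye. Why it stays local hasn't been established. Avoid native dpy-7, whose weak expression in dividing seam cells could affect the alae directly.

Other labs have seen hairpins act beyond their source tissue, so first run a GFP version against a hypodermal reporter and scm::GFP, through L4 and adulthood, using exposures chosen on non-carriers. If the seam dims, repeat in a sid-1 mutant: recovery indicates transport, while continued dimming suggests promoter leakage. If it stays bright, target the splicing factor and compare survival and alae in carriers and non-carriers.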